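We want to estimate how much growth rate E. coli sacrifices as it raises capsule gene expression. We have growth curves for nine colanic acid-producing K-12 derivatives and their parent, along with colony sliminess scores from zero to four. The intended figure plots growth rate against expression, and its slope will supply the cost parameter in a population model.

Ordinarily, sliminess would stand in for expression, but it also depends on where polymer goes. Cells make a total amount T and release a fraction f. Slime can mainly track S = f × T, so high T with low f can look modest. Without f, even T is unknown, and T need not scale with transcription. Your slope could therefore have the wrong sign.

Plot growth against *wza* RT-qPCR values from matching cultures instead, normalized to 16S rRNA and the parent. Include cells that remain suspended after centrifugation, since anchored capsule can hinder pelleting.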